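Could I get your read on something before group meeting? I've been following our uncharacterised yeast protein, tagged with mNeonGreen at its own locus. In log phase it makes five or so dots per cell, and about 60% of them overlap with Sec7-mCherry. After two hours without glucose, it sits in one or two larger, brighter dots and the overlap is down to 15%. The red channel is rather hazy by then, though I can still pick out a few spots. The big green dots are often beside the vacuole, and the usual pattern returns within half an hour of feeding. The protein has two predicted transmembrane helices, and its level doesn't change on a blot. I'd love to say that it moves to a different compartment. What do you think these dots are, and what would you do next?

My best bet is that these are clustered late Golgi or endosomal membranes, but you can't yet say that the protein changes compartment. Sec7 is a peripheral protein recruited by Arf and other GTPases, and the red haze suggests that much of it has left the membrane. Your overlap could fall to 15% even if your protein stayed put.

The strongest alternative is a real move to the prevacuolar endosome, which would fit the position beside the vacuole. The nucleus-vacuole junction is a more distant third. With two transmembrane helices, a steady level and quick recovery, I wouldn't worry much about aggregation or degradation.

Next I'd repeat the experiment with an integral late Golgi marker such as Sys1, and with Vps8 or Nhx1 for endosomes in a second strain. Take z-stacks at 0, 15, 60 and 120 minutes, then 10 and 30 minutes after feeding, aiming for 50 cells in each of three cultures. Staying with Sys1 would suggest that the Golgi reorganises, while leaving Sys1 and gaining the endosomal marker would support your move. If both overlap, image the markers together, since Golgi residents can also reach endosomes. If neither does, try Nvj1. Refeeding in 100 µg/ml cycloheximide will tell you whether the existing protein returns.

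Before the meeting, use your current images to count Sec7 spots per cell and ask what fraction of the survivors contain green signal. If most do, marker loss could explain the drop. Bright Sec7 spots without green would be more encouraging for relocation.

For now, I'd say, "The protein reversibly concentrates in one or two foci, often beside the vacuole, during glucose starvation, and we're testing their identity."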